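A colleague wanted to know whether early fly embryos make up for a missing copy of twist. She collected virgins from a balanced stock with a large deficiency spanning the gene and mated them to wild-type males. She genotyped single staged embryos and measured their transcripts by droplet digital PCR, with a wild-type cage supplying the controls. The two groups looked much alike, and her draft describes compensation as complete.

That conclusion is provisional, because the groups had different mothers. A mother missing many genes may make eggs that raise even zygotic transcription, so partial compensation can look complete on any instrument. She should mate deficiency males to females of the control genotype and repeat her original cross alongside. For each direction, she should divide mean one-copy counts by mean two-copy counts to get R. The fraction of lost expression recovered is 2R − 1. If the directions disagree, the draft should report both and base its claim on the paternal deficiency.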